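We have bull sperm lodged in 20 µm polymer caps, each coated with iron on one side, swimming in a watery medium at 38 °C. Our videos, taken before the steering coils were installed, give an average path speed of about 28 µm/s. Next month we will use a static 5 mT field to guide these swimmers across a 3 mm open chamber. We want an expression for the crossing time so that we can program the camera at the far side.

The speed was recorded without a field, but the crossing will happen with one acting on the cap that holds the head. To see why this matters, build the speed up from individual beats.

A sperm beating f times per second and advancing d per beat has speed v = f × d. The cavity's grip mainly sets f, with a locked head giving a faster beat than a rolling one. Cap drag roughly halves d. If the flagellum were a fixed motor, the field would add only direction and a few percent of speed. However, the beat responds to restraint. A static field leaves f about the same while increasing d, probably because resisting the head's side-to-side yaw changes the waveform. Therefore:

v(on)/v(off) ≈ d(on)/d(off) ≈ 1.6.

The factor is empirical. For a straight route of length L, it gives t ≈ L/[1.6 × v(off)]. Here that means about 45 µm/s and 67 seconds, so a camera timed for the uncorrected 107 seconds could miss the arrivals. Going to 10 mT should add little.

The evidence is thin and the waveform change is inferred, so calibrate once the coils are in.

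1. Film each cap design with and without the field for three seconds at about 500 frames per second.
2. Smooth positions over 0.1 seconds to obtain v.
3. Find f from flagellar curvature, or subtract a moving average from the cap angle and take the spectral peak.
4. Compare f and v/f separately between conditions.
5. Toggle the field on one swimmer to confirm reversibility, and watch empty caps for drift to exclude pulling.

Guided paths can be helical, so calculate the final time as L divided by the measured rate of progress toward the far side.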